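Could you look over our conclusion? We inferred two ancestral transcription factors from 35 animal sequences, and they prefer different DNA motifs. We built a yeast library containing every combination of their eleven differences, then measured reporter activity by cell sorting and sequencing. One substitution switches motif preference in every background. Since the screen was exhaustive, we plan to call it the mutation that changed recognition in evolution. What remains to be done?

First, sample homologs densely within each lineage, especially early branches, add close outgroups, and infer the tree and both ancestors again. Your library exhausts eleven differences, but that list may be wrong. With 35 sequences, separate later gains can masquerade as one ancient substitution, which would still win your screen. Map the residue and count its origins. If it arises once, confidently on your branch, and works in the revised ancestor, call it a likely cause. If only scattered nested clades carry it, screen the revised differences. Meanwhile, claim sufficiency alone.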